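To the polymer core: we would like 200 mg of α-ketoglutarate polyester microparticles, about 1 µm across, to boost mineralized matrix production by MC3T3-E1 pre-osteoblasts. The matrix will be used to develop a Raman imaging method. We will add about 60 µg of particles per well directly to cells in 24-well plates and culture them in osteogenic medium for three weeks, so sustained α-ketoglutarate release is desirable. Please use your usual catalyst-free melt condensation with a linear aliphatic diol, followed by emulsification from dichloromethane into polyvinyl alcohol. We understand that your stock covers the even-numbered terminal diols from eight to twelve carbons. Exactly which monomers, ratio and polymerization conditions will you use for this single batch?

Diol polyester particles of this size are naturally suited to brief delivery into phagocytes, where a hydrophobic solid that survives emulsification and is readily engulfed is sufficient. Decanediol would be a comfortable default for that purpose. Here, adherent pre-osteoblasts must stay healthy beside the particles and their breakdown products for three weeks, and useful amounts of α-ketoglutarate must emerge within that time.

Assuming 0.5 mL per well, the dose is 120 µg/mL, equivalent to roughly 0.4 to 0.5 mM of each monomer on complete hydrolysis. That acid load is easily buffered. The diol matters more, because membrane partitioning rises steeply with chain length, and medium changes will not remove settled or internalized particles. Longer chains also make the polyester more hydrophobic and crystalline, slowing hydrolysis. Choosing ten or twelve carbons to prolong release therefore risks both poorer cell tolerance and too little delivery during differentiation.

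The opposing concern is that octanediol could give softer, shorter-lived particles. Its polyester should nevertheless remain water-insoluble and dichloromethane-soluble, so the usual emulsion process applies. Residual polymer will contribute ester and methylene Raman bands, but these are distinct from the main phosphate band near 960 cm⁻¹ and would arise with any of the three diols.

Equal stoichiometry favours chain growth, and the keto acid catalyses its own esterification. Moderate heating limits decarboxylation and diol loss, while a 10 mmol scale amply covers purification losses.

The batch will use α-ketoglutaric acid and 1,8-octanediol at 1:1 molar ratio (1.46 g each), stirred without catalyst at 130 °C for 48 hours under a slow nitrogen sweep. The polymer will be precipitated in cold methanol, dried and emulsified as requested to supply 200 mg of washed particles. Confidence is high in the synthesis and moderate in octanediol being the best choice for mineralization.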